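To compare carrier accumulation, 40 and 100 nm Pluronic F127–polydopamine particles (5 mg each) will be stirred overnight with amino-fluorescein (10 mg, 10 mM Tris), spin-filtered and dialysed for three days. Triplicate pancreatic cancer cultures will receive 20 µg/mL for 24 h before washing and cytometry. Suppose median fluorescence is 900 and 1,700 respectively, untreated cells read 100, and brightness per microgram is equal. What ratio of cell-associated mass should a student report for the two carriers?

Subtracting the untreated reading leaves 800 units for the 40 nm carrier and 1,600 for the 100 nm carrier. Because brightness per microgram is equal, the obvious reading is that cells hold twice as much of the larger carrier by mass.

Could attaching fluorescein have changed the particles enough to distort this comparison? It would have to alter their size or surface substantially, and affect one carrier more than the other. Fluorescein is roughly 1 nm across, which is small beside a 60 nm difference in diameter. It can add some negative charge, but polydopamine is already negative at culture pH, and the dye attaches to that core, beneath the F127 chains that face the medium. Both carriers also share the same labelling chemistry, so a modest shift in uptake should largely cancel in the ratio.

The straightforward reading holds. The student should report a cell-associated mass ratio of (1,700 − 100)/(900 − 100), or 2:1 in favour of the 100 nm carrier.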